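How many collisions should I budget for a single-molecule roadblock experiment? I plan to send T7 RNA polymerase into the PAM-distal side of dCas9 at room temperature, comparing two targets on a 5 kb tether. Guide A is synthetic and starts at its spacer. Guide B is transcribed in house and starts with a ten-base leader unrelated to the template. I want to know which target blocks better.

Before counting, notice that only one guide has a free flap at the end that is attacked first. Such flaps probably give strand separation a head start. If that happens with B, its target will look worse than it is, and more collisions will only make you surer of the wrong explanation.

With E. coli polymerase, an unpaired 5′ extension raises PAM-distal read-through, whereas one that bridges the bubble by pairing with the displaced DNA strand lowers it. For T7 this is only a suspicion. Order B without its leader, and pilot both versions on the same target to settle it. Then compare targets using leaderless guides only. At 80% power and two-sided 5% significance, allow about 100 collisions per guide to separate 40% from 60%, or 390 to separate 40% from 50%, spread over several chambers.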